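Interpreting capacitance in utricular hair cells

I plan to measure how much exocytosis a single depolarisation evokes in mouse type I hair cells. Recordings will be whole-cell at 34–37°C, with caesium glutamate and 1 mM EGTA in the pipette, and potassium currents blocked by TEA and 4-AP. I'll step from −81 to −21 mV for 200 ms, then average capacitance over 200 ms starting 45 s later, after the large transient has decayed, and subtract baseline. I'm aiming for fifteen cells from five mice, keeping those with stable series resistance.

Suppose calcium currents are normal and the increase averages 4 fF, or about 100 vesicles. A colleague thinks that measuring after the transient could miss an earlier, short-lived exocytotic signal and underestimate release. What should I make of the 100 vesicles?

Let's follow one vesicle. Calcium enters, the vesicle fuses, and we gain roughly 40 aF, so 4 fF does correspond to about 100 vesicles' worth of membrane. However, we only count that membrane if it is still on the surface 45 seconds later.

Meanwhile, endocytosis is taking it back. Near body temperature, retrieval generally takes seconds to tens of seconds. For illustration, a 20 s time constant would leave about a tenth of the added membrane, and a 10 s constant about one percent. To retain even 80%, we would need a time constant of 200 s. Whole-cell dialysis can slow retrieval, but we cannot assume that much, and normal calcium currents only confirm the trigger.

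Could we simply read earlier? In type I cells, the large transient probably includes charge movement in their abundant low-voltage-activated potassium channels, which pore block need not remove. Counting it all as fusion would overestimate release. Waiting also admits drift: 4 fF is roughly 0.1% of cell capacitance, and stable series resistance does not guarantee that precision over 45 s.

Your colleague is therefore right. We have a net membrane change at 45 s which, if it exceeds drift, probably underestimates release, possibly many times over. It does not show that these cells release only 100 vesicles. We should record the whole time course with and without calcium entry, check that the manipulation leaves the gating transient comparable, and use the early calcium-dependent difference. Matched sweeps without a step will show whether the late 4 fF is real.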